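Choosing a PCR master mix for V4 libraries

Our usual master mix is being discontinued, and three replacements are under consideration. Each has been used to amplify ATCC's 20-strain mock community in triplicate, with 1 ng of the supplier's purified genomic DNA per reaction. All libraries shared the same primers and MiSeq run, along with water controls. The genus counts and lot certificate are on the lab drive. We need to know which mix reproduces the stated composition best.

Rank the mixes directly against the certificate. A second supplier's mock is needed when judging extraction from whole cells, because a particular cell preparation can miss its label with every kit. These reactions began with purified DNA, so that problem cannot arise.

1. Calculate the expected read shares. Multiply each genome fraction by its 16S copy number and divide by the sum of the products, because each copy is a template. If the certificate gives DNA mass, divide by genome size first.

2. Work at genus level, since one strain can yield several sequence variants.

3. Look into absent genera before penalizing a mix. Standard V4 primers amplify Cutibacterium poorly, and Salmonella may be assigned only to its family.

4. Compute observed-to-expected ratios and Bray-Curtis dissimilarity for each replicate, which show individual and overall errors. Agreement within about 1.5-fold is a reasonable goal for DNA.

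5. Adopt the mix with the lowest dissimilarity, provided its replicates agree and its water controls are clean. Settle ties on cost.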